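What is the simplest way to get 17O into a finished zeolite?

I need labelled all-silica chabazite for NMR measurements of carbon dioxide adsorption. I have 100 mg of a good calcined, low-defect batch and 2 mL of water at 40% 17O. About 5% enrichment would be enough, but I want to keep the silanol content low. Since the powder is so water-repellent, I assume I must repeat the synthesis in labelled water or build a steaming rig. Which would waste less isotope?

Try shaking the powder in your labelled water for a week at room temperature before doing either. Hydrophobic chabazite still admits a little water, and its Si–O–Si bonds break and re-form, taking up the label.

Agitation is the main choice. Stirring may replace up to about half of the oxygen but creates considerably more silanols. Shaking gives roughly half as much exchange with less damage. With water in excess, the enrichment is x = x0 + f(xw − x0), where f is the exchanged fraction. Taking x0 near zero, xw = 0.40 and f around 0.2 gives about 8%. These guides rest on few preparations, so try a portion first. Uptake can level off, so a second week may add little.

Dry at 80 °C, then compare short-flip-angle 17O MAS intensity per milligram with a known standard, allowing several percentage points of uncertainty. Confirm framework incorporation by triple-quantum MAS, and check damage by 29Si NMR and diffraction.

Do not wash the product in ordinary water, because the same exchange removes the label.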